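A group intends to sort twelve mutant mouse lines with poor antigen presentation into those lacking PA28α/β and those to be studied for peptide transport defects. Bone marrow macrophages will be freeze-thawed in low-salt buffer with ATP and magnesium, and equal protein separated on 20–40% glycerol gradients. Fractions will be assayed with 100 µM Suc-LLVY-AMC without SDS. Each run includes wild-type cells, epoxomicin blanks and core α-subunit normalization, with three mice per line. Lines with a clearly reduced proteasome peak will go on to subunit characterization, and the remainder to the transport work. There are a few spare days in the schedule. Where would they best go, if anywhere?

PA28α/β starts out in the macrophage partly free and partly bound to 20S cores, some of which carry a 19S cap at the other end. For this sort to work, enough must stay bound through to the assay that its absence clearly lowers the peak.

Freeze-thawing in low salt is kind to that association, which is salt-sensitive, so lysis isn't my main worry. ATP and magnesium, though, also preserve 26S proteasomes. The lysate then spends many hours sedimenting through glycerol. PA28 binds reversibly, and any ring that lets go, at roughly 200 kilodaltons, is left behind by the much larger proteasomes, with little chance to rebind. It has no peptidase activity of its own, so in the upper fractions it becomes invisible.

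What remains to cleave Suc-LLVY-AMC? Omitting SDS keeps bare cores largely latent, which would help reveal activation if PA28 were still attached. But 19S-capped proteasomes cleave this substrate well without PA28 and will probably dominate the peak. There is therefore a serious risk that wild-type and PA28-deficient samples give nearly the same profile, though labs don't all agree on how much a missing subunit shows in this assay.

The controls wouldn't warn anyone. Wild-type cells would give a healthy peak even after losing their PA28 in the tube. Epoxomicin shows that the activity is proteasomal, α-subunit normalization corrects for core abundance, and three mice would reproduce the same blind spot. Since every line without a reduced peak goes to transport work, the very mutants being sought could be sent there by default, never reaching subunit characterization. A reduced peak could also reflect faulty 26S assembly.

They could trace PA28 across a wild-type gradient, but even finding some in the peak wouldn't show that its loss is detectable. Asking directly whether the protein is present takes about as long.

The spare days should go to immunoblotting unfractionated macrophage lysates from all twelve lines for PA28α and PA28β, beside wild type. Lines with either subunit absent or severely depleted go to subunit characterization whatever their peak looks like, and those retaining both go to the transport work.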